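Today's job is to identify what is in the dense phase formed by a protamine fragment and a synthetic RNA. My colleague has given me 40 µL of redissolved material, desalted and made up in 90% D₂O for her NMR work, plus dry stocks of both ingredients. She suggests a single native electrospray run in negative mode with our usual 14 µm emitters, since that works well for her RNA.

That single run could falsely tell me there is only RNA. With negative ions, D₂O can flatten peptide peaks and leave RNA largely untouched. Sodium adducts seem responsible, and her desalting does not rule that out.

An H₂O control is therefore my priority. From the stocks I will make equal-concentration mixtures at 0, 10, 25, 50 and 90% D₂O. I will spray replicates through same-sized emitters, switching polarity on each without retuning.

For each component's best peak, I will calculate signal-to-noise in H₂O over signal-to-noise in D₂O. If that quotient climbs much faster for negative ions, and satellites spaced 21/z to 22/z multiply, the solvent is hiding peptide. The evidence for this effect is narrow, so I cannot predict its size here.

Her sample then gets a 1 µm emitter, with ammonium acetate or roughly 100 V of source activation if necessary. Recovery will be incomplete, and activation may split complexes. I will take identities from all the spectra together and proportions from quantitative NMR, since peptide can obscure RNA in ordinary water.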